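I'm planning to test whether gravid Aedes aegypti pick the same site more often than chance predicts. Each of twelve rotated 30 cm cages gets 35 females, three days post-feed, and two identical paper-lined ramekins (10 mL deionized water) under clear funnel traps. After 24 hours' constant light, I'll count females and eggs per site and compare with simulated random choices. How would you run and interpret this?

I'd run it as planned, with trapped females as the main measure, and read splits more lopsided than the simulations as evidence that they aggregate.

My first thought is whether the traps could manufacture that result, since a female who might have visited both sites is held at one. But holding her there doesn't make the next female choose the same side. If they choose independently, each entry is still a coin toss, which is exactly what you're simulating. The traps actually help by giving you one countable choice per female. They do keep her eggs together, so I'd treat egg totals as supporting evidence and simulate them as whole clutches.

For each cage, I'd simulate 50:50 choices using the number actually trapped, calculate the absolute difference between sites, and sum that across the twelve cages. Repeating this about 10,000 times gives the distribution to compare with your observed sum. Chance alone produces some imbalance: if all 35 enter, the fuller site will average roughly 20 females against 15. Splits around 25 to 10 across most cages would be convincing.

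I'd also record which side wins. With identical sites and rotated cages, aggregation should produce winners on either side. An excess of lopsided cages would then mean that females choose the same site more often than chance predicts, while splits within the simulated range would give no evidence of that.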